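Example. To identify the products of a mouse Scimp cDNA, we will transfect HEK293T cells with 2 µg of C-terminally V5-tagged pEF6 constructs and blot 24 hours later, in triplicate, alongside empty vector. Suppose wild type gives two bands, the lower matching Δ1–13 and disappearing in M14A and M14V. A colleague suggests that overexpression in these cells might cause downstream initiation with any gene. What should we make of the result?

Let's start with what the tag shows us. V5 is at the C-terminus, so we see products that share that end, including any that begin further downstream. Our lower band matches a protein starting at residue 14 and vanishes when we replace that methionine, just as we would expect for a second start codon.

Could overexpression do this to any gene? Ribosomes skip a first AUG mainly because of its sequence context and the leader preceding it. More transcript gives us more of both products and can make a minor one visible, but it shouldn't greatly change their ratio. For our colleague to be right, transfection would have to disrupt start selection broadly, yet tagged proteins in HEK293T cells routinely give a single product. That makes a general artefact unlikely, though the leader and Kozak sequence in our construct can influence the proportions.

We should also consider cleavage near residue 14, which the mutations might block. That would require a protease to cut almost exactly where Δ1–13 begins and to reject both alanine and valine. Loss of an AUG explains everything more simply.

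So we should conclude that this Scimp cDNA makes two translation products, a full-length form from Met1 and a shorter one from Met14, most likely through leaky scanning. The colleague's suggestion doesn't overturn that. If we want to claim that both occur naturally, and in what ratio, we should next blot endogenous Scimp in mouse macrophages with an antibody against their shared region.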